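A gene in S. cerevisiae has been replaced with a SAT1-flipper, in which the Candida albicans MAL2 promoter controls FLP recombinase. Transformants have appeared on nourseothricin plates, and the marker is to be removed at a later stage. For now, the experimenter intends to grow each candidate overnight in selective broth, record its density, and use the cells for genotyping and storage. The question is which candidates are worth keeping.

Rejecting the thin cultures could discard correct clones, because strains carrying this cassette grow poorly in nourseothricin broth. The remedy follows from how resistance is probably lost.

The MAL2 promoter leaks in S. cerevisiae, so FLP can excise SAT1 even on glucose. Suppose a fraction p of cells loses the cassette each generation. Resistant cells then multiply by 2(1 − p) per generation, which reduces the yield under selection. Without the drug, and assuming equal growth rates, the fraction retaining the cassette after n generations is (1 − p)^n. Plain broth therefore risks an increasingly mixed population.

You need conditions that maintain selection and still permit growth, and selective agar provides them. That is a qualitative observation from W303 strains. The model is untested and does not itself explain why agar works better.

Accordingly, streak on YPD agar with 10 or 75 µg/mL nourseothricin, choosing a dose that stops the parent. After two to three days at 28–30 °C, patch single colonies onto the same medium. Harvest one to two days later, and judge candidates by PCR across both junctions.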